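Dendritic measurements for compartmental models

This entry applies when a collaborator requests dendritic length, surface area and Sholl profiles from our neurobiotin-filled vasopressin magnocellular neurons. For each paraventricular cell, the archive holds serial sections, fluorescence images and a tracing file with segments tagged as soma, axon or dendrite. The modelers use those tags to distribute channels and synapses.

1. Clear the process tags before measuring. These cells may have two to four axon-like processes, and any tagged as dendrite will add false length and receive dendritic properties in the model.
2. Retrace each process from the soma or proximal dendrite to its ending at 100×, because its identity depends on its entire route. Focus through its origin to exclude a neighbor's fiber.
3. Inspect beyond apparent endings at myelinated tracts, where staining may resume. Record bridges as inferred.
4. Tag beaded fibers curving past the fornix toward the median eminence as main axons, and their offshoots as collaterals. This keeps branches from counting as origins.
5. Tag other independent fibers as axon-like if they carry vesicular glutamate transporter 2, hold their caliber over long distances, or form extensive thin beaded arbors. Leave short beaded dendritic sprigs unassigned, since dendrites also bead.
6. Export dendritic measurements with and without those sprigs, alongside minimum counts for each class, so modelers can test both versions.
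7. Judge every cell individually, because support for multiple axons is limited and mostly light-microscopic.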